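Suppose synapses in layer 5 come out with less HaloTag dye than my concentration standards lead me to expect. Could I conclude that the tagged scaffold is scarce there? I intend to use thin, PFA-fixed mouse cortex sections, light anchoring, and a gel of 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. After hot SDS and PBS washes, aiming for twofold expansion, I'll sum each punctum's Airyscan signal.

Best answer: Between labelling and counting, you have a step that pulls the specimen's components apart. A measurement made after such a step reports what survived it, and an external calibration cannot reveal what went down the sink.

In your case, denaturation can free scaffold molecules that never became anchored, along with their covalently bound dye. The error would be downward and its size is unknown, so you couldn't distinguish a scarce protein from an extracted one.

You can avoid that risk, because SDS and heat aren't needed for twofold expansion in this gel. Anchor for 1 hour with 0.033 mg/ml acryloyl-X, embed, then simply wash in pure water three times, an hour each. Intact sections can double in size without cracking, and swell little further. PBS would only cost you resolution.

Not every lab gets undamaged tissue in water, so image one section before and after. Measure its expansion from landmarks, look for tears and warping, and compare background-subtracted totals over the same regions. Expect voxels up to about eightfold dimmer from dilution alone. Interpret low synaptic values only once those totals hold up.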